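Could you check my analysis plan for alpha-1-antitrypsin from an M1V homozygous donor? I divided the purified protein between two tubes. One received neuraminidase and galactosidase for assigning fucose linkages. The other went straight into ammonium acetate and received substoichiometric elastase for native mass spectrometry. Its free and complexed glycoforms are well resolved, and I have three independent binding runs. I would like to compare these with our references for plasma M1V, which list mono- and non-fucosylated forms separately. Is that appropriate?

Yes, use the separate references as planned, provided they were obtained at the same protease dose and under matching conditions.

References become misleading when the protein used for binding has been trimmed and the reference protein has not. In M1V, removing sialic acids abolishes the advantage associated with core fucose, apparently because that fucose acts through the glycan tips. Your enzymes went only into the linkage tube. The molecules that met elastase kept their sialic acids, as did those behind your references, so no correction or additional digestion control is needed.

In the binding spectra, pair peaks that differ only by one fucose, 146 Da. For each glycoform, divide complex intensity by free inhibitor intensity to obtain R. Then calculate F = R(monofucosylated)/R(non-fucosylated) in each run, and compare the mean and its uncertainty with the reference value. Expect F above one for sialylated M1V.

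Use the other tube to describe how the fucose is linked. Report the binding figures as relative complex formation, since these intensity ratios are not equilibrium constants.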